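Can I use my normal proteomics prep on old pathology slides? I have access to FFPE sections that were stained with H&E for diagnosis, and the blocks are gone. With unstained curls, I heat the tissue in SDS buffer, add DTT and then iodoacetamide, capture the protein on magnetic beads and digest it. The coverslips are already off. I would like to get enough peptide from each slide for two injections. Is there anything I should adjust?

Best answer: H&E lysates can yield as little as a fifth of the normal amount of peptide when they are reduced and alkylated before the protein is cleaned up. Eosin is the suspected cause, although the chemistry is unproven. Moving the bead washes earlier brings recovery back to about the unstained level.

Extract and de-crosslink with no DTT or iodoacetamide present. Add SP3 beads at ten times the protein mass, then 2.5 volumes of acetonitrile, and shake for 10 minutes. On the magnet, remove the liquid and wash twice with 70% ethanol and once with acetonitrile. Resuspend in 50 mM ammonium bicarbonate. Now use 10 mM DTT at 50 °C, followed by 20 mM iodoacetamide at 22 °C in the dark, for 45 minutes each. Digest, then clean up the peptides. Don't count on extra washing after alkylation as a substitute.

Support for this comes only from human brain, so try both orders on spare stained and unstained sections. Compare peptide per amount of tissue with a fluorometric assay, since identification counts at equal loading will conceal the difference.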